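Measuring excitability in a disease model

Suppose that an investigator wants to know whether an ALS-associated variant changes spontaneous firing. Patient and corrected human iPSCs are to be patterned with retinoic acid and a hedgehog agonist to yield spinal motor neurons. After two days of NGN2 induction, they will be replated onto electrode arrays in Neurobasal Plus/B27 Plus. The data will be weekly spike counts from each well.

Spike counts arise when electrodes detect action potentials in nearby neurons, whatever their regional identity. This can mislead in forebrain work, because immediate replating into Plus turns young NGN2 neurons toward a posterior fate without silencing them. Forebrain cultures therefore spend their first seven days in standard Neurobasal with retinoid-free B27. Spinal motor neurons, however, are posterior by design, and they express their intended markers when given Plus from the outset. The investigator should replate directly into Plus and compare the two genotypes as proposed.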